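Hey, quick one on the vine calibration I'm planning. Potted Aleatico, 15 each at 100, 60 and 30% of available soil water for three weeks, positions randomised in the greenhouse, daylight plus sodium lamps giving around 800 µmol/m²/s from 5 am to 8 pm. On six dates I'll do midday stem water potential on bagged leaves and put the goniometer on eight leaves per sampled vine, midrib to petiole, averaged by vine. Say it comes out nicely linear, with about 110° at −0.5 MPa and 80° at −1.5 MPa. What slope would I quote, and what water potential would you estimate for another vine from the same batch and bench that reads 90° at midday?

The angle between midrib and petiole narrows as a vine loses turgor and its blades droop, so a relationship with stem water potential is physically reasonable. Bagged leaves provide a suitable reference once equilibrated, and averaging eight angles matches the measurement to the whole vine.

Leaf angle also responds to light and time of day. To spoil the estimate, those effects would have to differ appreciably between the calibration vines and the new one: a 3° shift corresponds to 0.1 MPa. With randomised positions, the same bench and lamps, and midday readings throughout, a large systematic difference is unlikely. Leaves can also lag behind a sudden change in water status, but that matters mainly just after rewatering a stressed vine.

The slope is (110 − 80)/(−0.5 − (−1.5)) = 30° per MPa, meaning that the angle falls by 3° for each 0.1 MPa drop in water potential. A vine averaging 90°, measured in the same way, is therefore estimated at −0.5 − 20/30, or about −1.2 MPa. This lies within the calibrated range, and its prediction interval should come from the scatter of individual vines around the line.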